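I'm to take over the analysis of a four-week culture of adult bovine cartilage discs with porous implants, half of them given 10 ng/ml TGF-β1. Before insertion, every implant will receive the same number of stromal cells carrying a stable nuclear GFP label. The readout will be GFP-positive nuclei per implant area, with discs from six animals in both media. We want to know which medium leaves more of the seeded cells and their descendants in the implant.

Bovine discs with and without TGF-β1 remind me of a difficulty with cell-free implants. There, controls can show more surface erosion along with more implant cells, and so appear to recruit better while deteriorating. Labs disagree on that pattern, which is why someone measuring recruitment should check surfaces alongside counts.

Our count, though, includes only cells carrying a label that we put in. Anything leaving the cartilage, by whatever route, is GFP-negative and cannot add to it. If TGF-β1 changes how the seeded cells survive, divide or stay in place, that is part of the effect we want to measure. The ordinary comparison answers our question, and I have no need for erosion scores.

I'll count labeled nuclei on coded sections, sampled the same way in every implant, and divide by the area examined. I'll average these to one value per animal per medium, then report the mean paired difference with its confidence interval. That difference will tell us which medium leaves the larger labeled population.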